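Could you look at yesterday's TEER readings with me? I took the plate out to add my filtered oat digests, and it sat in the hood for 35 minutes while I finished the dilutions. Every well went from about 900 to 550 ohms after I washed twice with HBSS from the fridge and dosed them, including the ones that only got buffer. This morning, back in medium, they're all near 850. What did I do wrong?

Most likely the cold washes and 35 minutes in the hood stressed the monolayers. The buffer wells fell too, so the oat digests aren't the main cause, and recovery to 850 suggests no lasting harm.

- Cold HBSS and repeated washing can temporarily loosen junctions. Cooling by itself usually raises resistance, so this points to a handling response. Use 37 °C buffer and pipette gently down the wall.
- Bicarbonate medium turns alkaline outside the incubator. Finish your dilutions first and use HBSS with 10 to 25 mM HEPES.
- HBSS without calcium and magnesium opens junctions, so check the bottle.
- Medium and HBSS give different readings, so your 900 and 550 aren't directly comparable. Subtract a cell-free insert in each solution.

Next time, wash with warm HBSS, equilibrate for 30 minutes in the incubator, and take your baseline in that buffer before dosing. Keep the plate on a warming block while reading.

To check the cause, take a few spare inserts through the warm routine alongside a few given yesterday's treatment. If only the cold ones drop, you have your answer. If both do, try a single gentler wash and longer equilibration.

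I'd repeat any transport measurements from yesterday, because the barrier may have been leaky during dosing. The plate should be fine for a pilot if lucifer yellow passage is normal.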